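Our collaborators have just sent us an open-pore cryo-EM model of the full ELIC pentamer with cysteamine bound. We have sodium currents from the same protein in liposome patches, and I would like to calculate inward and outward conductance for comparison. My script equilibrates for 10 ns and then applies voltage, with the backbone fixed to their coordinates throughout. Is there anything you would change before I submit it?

Yes, change the coordinates you restrain to. An open pore can sit beneath constricted extracellular entrances, and locking those in can reduce inward current severalfold, mimicking rectification. First run about four 1 µs simulations without voltage or backbone restraints, keeping cysteamine weakly tethered. After the domain RMSDs and side-entrance radii plateau, select at least two representative snapshots whose pores remain open and hydrated. Restrain each backbone to its snapshot at 5 kcal/mol/Å², then apply voltage. This remedy is not widely validated, so keep your original setup as a control and compare each polarity with experiment.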